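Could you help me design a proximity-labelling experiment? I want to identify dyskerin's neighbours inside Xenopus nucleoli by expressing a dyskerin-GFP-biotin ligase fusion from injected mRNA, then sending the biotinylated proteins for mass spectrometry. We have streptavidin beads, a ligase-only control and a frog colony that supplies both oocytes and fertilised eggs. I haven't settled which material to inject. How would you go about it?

Start from the fact that only your introduced copy does the reporting, so it has to find a place in an assembly that the cell also makes for itself. When that assembly is complete before the copy appears, and its members are rarely replaced, the copy can be left drifting nearby. It then reports on the wrong surroundings.

Full-grown oocytes are tempting for their huge nucleoli, but those are just such completed assemblies. Your ligase would be expected to label mainly from the nucleoplasm. You would still get a convincing protein list, and could mistake it for dyskerin's nucleolar neighbourhood while missing real neighbours.

Tagged dyskerin reaches the oocyte nucleus without detectably collecting in nucleoli. Nop10 behaves likewise, although Gar1 and Nhp2 concentrate there. The probable reason is that existing cores fill the available sites and exchange slowly. Dyskerin does accumulate in embryos, so use those.

Inject at the one- or two-cell stage, trying 100–500 pg and keeping the lowest clearly visible dose. About a day later, after gastrulation, image some embryos alongside a fibrillarin control. Your larger fusion needs its own check, so divide background-subtracted nucleolar GFP by nucleoplasmic GFP in unwashed nuclei. Collect material for mass spectrometry only when that ratio is well above one.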